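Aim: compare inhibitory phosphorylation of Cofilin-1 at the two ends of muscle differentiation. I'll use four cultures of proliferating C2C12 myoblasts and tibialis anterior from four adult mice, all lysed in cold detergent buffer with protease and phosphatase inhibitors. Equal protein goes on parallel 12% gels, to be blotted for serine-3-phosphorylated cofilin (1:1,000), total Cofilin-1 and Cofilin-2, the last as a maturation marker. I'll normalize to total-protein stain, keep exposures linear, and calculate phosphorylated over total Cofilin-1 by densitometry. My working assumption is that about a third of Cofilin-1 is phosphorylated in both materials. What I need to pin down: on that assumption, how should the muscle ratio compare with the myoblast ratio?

My first thought is that equal phosphorylated fractions should give equal ratios, because antibody efficiencies cancel between samples. But that requires the numerator and denominator to measure the same protein in both materials.

The sequence around serine 3 is nearly identical in Cofilin-1 and Cofilin-2, so I expect an ordinary phospho-cofilin antibody to recognize both. At about 19 kDa each, they will not separate reliably on a 12% gel. Myoblasts contain mostly Cofilin-1, whereas adult muscle contains mostly Cofilin-2, with much of its remaining Cofilin-1 in non-muscle cells. In muscle, I would therefore be dividing phosphate on both isoforms by the minor isoform alone. Total-protein normalization and linear exposures cannot correct that.

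How large is the effect? As a rough illustration, I'll take both isoforms as one-third phosphorylated and equally detected. Cofilin-2 to Cofilin-1 proportions of 0.2 in myoblasts and 10 in muscle give apparent fractions of 0.4 and 3.7, a ninefold difference. Even if only a thirtieth of muscle Cofilin-2 were phosphorylated, it would double the muscle signal.

I expect the measured muscle ratio to be substantially higher, probably severalfold, even with identical Cofilin-1 phosphorylation. The Cofilin-2 blot cannot correct this because it does not reveal that isoform's phosphorylated fraction. I would instead use Phos-tag gels probed with a verified Cofilin-1-specific antibody, confirm the shifted band with phosphatase, and calculate shifted over total signal within each lane.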